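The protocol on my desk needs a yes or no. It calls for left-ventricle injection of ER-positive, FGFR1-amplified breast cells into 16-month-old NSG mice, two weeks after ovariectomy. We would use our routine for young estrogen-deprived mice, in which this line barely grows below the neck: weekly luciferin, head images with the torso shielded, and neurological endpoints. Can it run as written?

The routine is being inherited while the animals change. Its shortcuts rest on how cells behave in one host, and a growth restriction seen there needn't travel with them to the next.

Shielding the torso presumes that estrogen deprivation keeps it clear. In aged mice, though, similar cells grow in body and brain with neither ovaries nor added estradiol, for reasons still unexplained. We would probably be covering up progressive metastases, and might blame the animals' decline on old age.

My answer is no until it is rewritten around systemic disease in most or all mice. I'll add an unshielded body image to each session, with a tumor-free mouse for background, and ex vivo organ checks at the end. I'll also ask the veterinarian for humane limits on body burden, since these may be reached before any neurological sign appears.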